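When two things feed one measurement, a group rich in the incidental one seems rich in the interesting one. That links both of today's readings.

Disease genes look unusually connected in interaction networks when set against random genes. But they concentrate in certain biological functions, which have unusual connections anyway. Against controls with the same mix of functions, the gap usually narrows.

The immunology case shows that a false tie is possible too. A bacterial mutant can draw as much cytokine from macrophages as its parent does, while being swallowed in greater numbers. The extra load probably conceals a weaker effect per bacterium, so the deleted protein looks dispensable.

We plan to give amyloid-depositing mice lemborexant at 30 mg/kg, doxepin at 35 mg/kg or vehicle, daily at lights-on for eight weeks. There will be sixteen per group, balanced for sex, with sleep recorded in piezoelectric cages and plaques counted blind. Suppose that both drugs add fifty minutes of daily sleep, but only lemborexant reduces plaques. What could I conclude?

That tie would rest on a score with two possible inputs, so a surplus of one could cover a shortage of the other. The cages read stillness and regular breathing. True sleep is my counterpart of potency per bacterium, and sedated waking is the extra uptake, or the genes' functional mix. Doxepin probably supplies more of it, which could make a benefit of sleep look independent of sleep.

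Piezo error can depend on the drug, and the limited evidence points to greater overstatement under doxepin. I could therefore report only that plaques differed despite similar piezo estimates. Longer sleep, different architecture and sleep-independent actions would all remain open.

To go further, I need EEG/EMG in a subset under all three treatments, at our doses and dosing time. I'll compare the drugs directly on total and NREM sleep, adjusting doses if necessary. Only when the confidence interval excludes a substantial share of the gain will I argue that duration alone is insufficient.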